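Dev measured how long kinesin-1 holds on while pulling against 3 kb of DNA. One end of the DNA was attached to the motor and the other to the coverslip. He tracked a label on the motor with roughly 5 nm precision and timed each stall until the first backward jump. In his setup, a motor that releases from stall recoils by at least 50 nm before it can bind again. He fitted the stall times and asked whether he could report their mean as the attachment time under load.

Dev can report the mean as he intends. Long DNA is a concern when it trails freely behind a motor. It then diffuses slowly and can hold a detached motor near the same spot, where unseen rebinding probably joins several runs into one.

Here the DNA is anchored and stretched. On release it pulls the motor backward by at least ten times the tracking precision, so a detachment appears as a slip even if the motor soon rebinds. Dev already ends each stall at that slip. His intervals therefore represent individual attachments, and dividing them by a factor borrowed from free DNA would make them wrongly short.

He should finish the ordinary analysis. He should apply one slip threshold and one minimum duration to all traces, and count any renewed stall as a new event. Stalls cut off by bleaching or the end of recording should be treated as censored. He can then fit the distribution, bootstrap a confidence interval, and report the mean along with the slip threshold and frame rate.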